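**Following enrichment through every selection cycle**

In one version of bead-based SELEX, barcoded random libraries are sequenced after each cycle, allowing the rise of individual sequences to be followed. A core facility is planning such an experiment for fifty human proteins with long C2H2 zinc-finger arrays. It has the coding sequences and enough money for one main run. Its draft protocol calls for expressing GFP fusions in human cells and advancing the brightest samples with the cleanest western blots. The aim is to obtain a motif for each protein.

A selection can only enrich sites if the captured protein binds DNA specifically, and for zinc-finger arrays the chance of that depends heavily on where the protein was made. Sequencing every cycle cannot compensate for an inactive preparation.

Use wheat germ extract for the main run. Plan on motifs for about half the proteins. Human lysate, despite being native, delivers roughly a third as many, and E. coli-based translation fewer still. The reason is unknown and the ratios are uncertain, so first pilot a few matched constructs, including known binders, in one batch.

1. Clone into an SP6 wheat germ vector with N-terminal eGFP, trying both full-length and array-only forms of large proteins.
2. Prepare 5 µL of coupled transcription-translation reaction per selection per cycle.
3. Capture for one hour at room temperature on BSA-blocked anti-GFP beads, then wash away extract and template.
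4. Bind the library for one hour in zinc-supplemented buffer with about 140 mM KCl at pH 7, then wash extensively.

Advance every expressed protein, because brightness and clean bands do not separate successes from failures. Accept motifs after independent confirmation or replication, and reserve lysate for rescue.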